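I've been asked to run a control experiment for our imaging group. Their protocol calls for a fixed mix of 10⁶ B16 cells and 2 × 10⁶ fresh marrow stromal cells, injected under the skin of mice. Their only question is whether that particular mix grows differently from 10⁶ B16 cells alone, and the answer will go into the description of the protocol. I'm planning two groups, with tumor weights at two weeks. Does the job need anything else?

Two stromal cells per tumor cell makes me pause. In subcutaneous B16, fresh stroma reduces growth at one per ten, but the effect dwindles at equal numbers, and at two to one the tumors grow much like controls. That becomes a trap when someone takes a null result at a high dose to mean that the cells cannot suppress tumors. Labs don't all get the same results, so if I were making a claim about the cells in general, I would check both 0.1 and 2 per tumor cell against tumor alone.

But the imaging group is asking only about their fixed mix. A low-dose arm would describe an implant they won't use, and it couldn't change my answer. What I need is a direct measurement of their mix in our mice.

I'll keep the two groups, assign mice at random, give both the same B16 dose and weigh the tumors at two weeks. I'll report the difference and its confidence interval as the effect of two stromal cells per tumor cell.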